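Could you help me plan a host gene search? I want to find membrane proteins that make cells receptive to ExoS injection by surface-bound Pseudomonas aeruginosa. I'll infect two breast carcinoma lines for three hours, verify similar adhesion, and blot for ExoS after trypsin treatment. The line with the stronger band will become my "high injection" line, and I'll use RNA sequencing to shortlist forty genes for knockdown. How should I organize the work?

Test that label before paying for sequencing, or your shortlist could reflect bacterial uptake. The rat carcinoma pair MTC and MTLn3 binds similarly yet differs several-fold in both internalization and protected ExoS. Your pair may or may not do so.

Begin with chamber slides infected beside the blot samples. Mark external bacteria with a lipopolysaccharide antibody, fix, permeabilize, and mark all bacteria with a different fluorophore. Bacteria lacking the first mark are internal, provided unpermeabilized wells show both marks on every labeled bacterium. Score roughly 150 cells per condition in several independent infections, repeating for each strain.

Next, set the ratio of internal bacteria per cell beside the band ratio. If both favor one line, the extra ExoS might come from internal bacteria, or a host property might raise uptake and injection separately. The counts cannot choose, and dividing by them won't help. Similar counts only argue against uptake.

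Keep "high injection" only if internal bacteria are essentially absent from both lines, with equal adhesion and viability. Otherwise, search for genes affecting protected, cell-associated ExoS, and measure uptake alongside every knockdown.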